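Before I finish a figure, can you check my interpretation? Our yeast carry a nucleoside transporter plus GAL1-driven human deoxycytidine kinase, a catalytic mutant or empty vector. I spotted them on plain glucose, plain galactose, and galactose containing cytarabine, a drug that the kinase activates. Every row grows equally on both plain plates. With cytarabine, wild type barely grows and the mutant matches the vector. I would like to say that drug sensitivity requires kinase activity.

Your interpretation holds. Glucose stops being a fair loading check when leaked enzyme inhibits growth, and induced plates can mislead when the mutant also fails. Here inhibition needs cytarabine, which your glucose plate lacks, and the induced mutant remains healthy.

Use glucose to confirm even spotting, then score wild type against mutant on the drug plate, with vector as the reference. For fivefold dilutions, k steps represent about 5^k-fold. Once independent transformants agree and a blot shows comparable protein, state that sensitization depends on catalysis.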